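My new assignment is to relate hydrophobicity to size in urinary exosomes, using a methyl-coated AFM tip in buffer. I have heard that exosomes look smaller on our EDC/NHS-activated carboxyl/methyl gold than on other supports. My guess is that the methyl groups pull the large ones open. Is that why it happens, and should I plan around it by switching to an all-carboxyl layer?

Rupture is possible, but nobody has established it, and the monolayer might simply retain smaller vesicles. An all-carboxyl layer is therefore no assured fix. What I can rely on is that some exosomes give about half the volume-derived diameter on our gold that they give on poly-L-lysine/glutaraldehyde mica, whose sizes fit electron microscopy better. That could distort my whole size axis. Since the mica may not leave membranes unchanged, I will report adhesion as specific to that preparation. I will start on the coated mica, checking sizes against electron microscopy.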